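An analyst using DNA-coated beads to capture lead would naturally assume that whatever stays on them has been recognised by the DNA sequence. In dilute buffer, though, the backbone and beads collect several metals regardless of sequence. Magnesium chloride improves selectivity, probably by occupying those incidental sites. In general, plentiful weak sites can rival a specific one, and the surrounding ions influence which wins.

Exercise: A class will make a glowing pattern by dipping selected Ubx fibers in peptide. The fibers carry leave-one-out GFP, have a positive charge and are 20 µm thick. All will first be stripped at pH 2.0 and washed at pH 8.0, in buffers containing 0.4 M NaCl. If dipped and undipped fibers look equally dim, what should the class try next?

Solution: Ubx supplies the incidental sites, as the beads do, and peptide binding is the specific event. Here the surface probably engages the receptor itself, so specific binding reads low and the class might wrongly blame its peptide. The magnesium recipe belongs to the lead method and should not be borrowed.

Negative residues around the stripped GFP's pocket are thought to fasten onto the positive scaffold, denying the peptide entry. Start again with fresh fibers and put 1.0–1.25 M NaCl in both the stripping bath and the three refolding washes. Then dip overnight in 120 µM peptide. Keep within that salt range, because at 0.5 M dipped fibers remain dim, and at 1.5 M undipped fibers glow too.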